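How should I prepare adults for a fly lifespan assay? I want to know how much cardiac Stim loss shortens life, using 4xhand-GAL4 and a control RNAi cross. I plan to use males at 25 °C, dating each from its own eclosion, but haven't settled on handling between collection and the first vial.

Knockdown flies can emerge late, but dating each from eclosion takes care of that.

Think instead about relying on one identifier to single out your target. Whatever else shares it gets included, making the target look more important. Mice given Staphylococcus aureus can seem colonised for this reason, when resident bacteria merely share the introduced strain's standard genetic type.

Your identifier, hand, is shared by the wing hearts, which pump fluid through the wings. This probably explains why the knockdown produces torn or blistered wings that may trap flies. Controls escape that hazard, so intact flies overstate the cardiac deficit about 2.5-fold.

On eclosion day, note wing damage, then cut both wings near the hinge with fine spring scissors under brief CO₂. Treat every fly identically, controls included. Let them recover, house up to ten per vial, and transfer every three days. Confirm the deficit with tinC-GAL4, which spares the wings.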